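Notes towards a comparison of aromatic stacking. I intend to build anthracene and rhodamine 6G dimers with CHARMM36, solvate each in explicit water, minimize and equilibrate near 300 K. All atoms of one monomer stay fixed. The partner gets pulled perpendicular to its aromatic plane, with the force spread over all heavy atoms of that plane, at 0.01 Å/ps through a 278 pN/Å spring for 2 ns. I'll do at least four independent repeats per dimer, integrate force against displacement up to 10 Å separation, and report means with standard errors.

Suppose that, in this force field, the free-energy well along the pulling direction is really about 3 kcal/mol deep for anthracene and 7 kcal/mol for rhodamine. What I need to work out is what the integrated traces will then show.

The useful comparison is between how fast you pull and how fast the molecules respond. Your anchor moves 1 Å per 100 ps, so going from contact to 10 Å takes roughly 650 ps. Water rearranges in a few picoseconds, and either solute diffuses an ångström in roughly 5–15 ps. Rhodamine's reorientation and side groups are slower, perhaps 100 ps or more, so it will lag somewhat more than anthracene.

That lag adds dissipated work. Diffusion coefficients of roughly 0.4–1 × 10⁻⁹ m²/s imply 4–10 pN of drag at your speed of 1 m/s. Over 6.5 Å, this costs about 0.4–1 kcal/mol, and extra friction near contact might double it. To obscure the 4 kcal/mol difference, anthracene would have to dissipate several kcal/mol more than rhodamine, which is both too much and the wrong way round.

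You might also worry that the spring bends the pulled molecule and stores work in it. Wells of these depths, climbed over 2–3 Å, imply peak mean forces of roughly 100–250 pN. Shared over about fourteen ring atoms, that is only 7–18 pN each. Even a soft bending mode should store just a few tenths of a kcal/mol at most, and returns it after separation. Distortion would need to persist at the kcal/mol level to matter, so it will not control your result.

Expect the integrated traces to rise over the first few ångströms and level off near the true depths, slightly high on average: roughly 3.5–4 kcal/mol for anthracene and 8–9 for rhodamine. Your spring gives instantaneous force fluctuations of about 110 pN, but these largely cancel when you integrate the signed force against anchor displacement. Individual runs should scatter by roughly 1–1.5 kcal/mol, giving standard errors around 0.5–0.8. The plan should recover the correct ranking and approximate gap, with the means reported as pulling work that modestly overestimates each well depth.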